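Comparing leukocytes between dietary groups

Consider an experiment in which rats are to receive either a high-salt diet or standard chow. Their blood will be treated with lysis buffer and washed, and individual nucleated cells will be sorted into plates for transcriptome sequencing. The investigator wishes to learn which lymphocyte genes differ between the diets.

Most analysts would delete any haemoglobin-positive wells as outliers. In comparable mouse preparations, however, these can form a large minority, so deletion may be costly, while overlooking them risks bias. Score each rat well as the mean of log(normalised counts per million + 1) over the annotated adult alpha- and beta-globin genes, and record globin's fraction of counts. Routine filtering suffices if the signal is slight or rare. Where it is frequent and substantial, retain the wells and, since adjustment is of unproven value, compare diets with and without the score as a covariate. Accept the differences that globin-free wells confirm.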